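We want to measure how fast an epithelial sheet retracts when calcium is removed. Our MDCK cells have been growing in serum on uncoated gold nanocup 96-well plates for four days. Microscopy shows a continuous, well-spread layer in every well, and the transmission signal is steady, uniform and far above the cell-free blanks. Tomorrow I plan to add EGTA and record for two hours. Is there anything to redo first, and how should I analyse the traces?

Replating on a coated surface would sacrifice good monolayers to fix a fault they do not have. Bare gold becomes a problem when cells are too few or too loosely attached to register in the thin sensing zone. With Caco-2, for example, 100 µg/mL polyethyleneimine and 20,000 cells per well can strengthen the response, though the benefit is inconsistent across laboratories and needs testing on one's own plates. Your continuous layer and strong, even signal show that plenty of cell material is already within range.

Go ahead as planned. Record a short pretreatment baseline, then add warm EGTA medium to test wells and vehicle to controls. Make the same additions to cell-free wells, because changing the liquid can shift the refractive index. Image about once a minute, subtract the matching blank, and divide each trace by its own corrected pretreatment value. Report the time to half of the total decline, and confirm retraction in the images. If you also want to describe junction opening, measure that separately.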